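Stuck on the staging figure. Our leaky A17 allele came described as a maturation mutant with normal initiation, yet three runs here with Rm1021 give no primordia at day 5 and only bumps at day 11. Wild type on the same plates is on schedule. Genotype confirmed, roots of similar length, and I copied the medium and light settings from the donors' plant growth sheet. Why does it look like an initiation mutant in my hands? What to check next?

My best bet is the strain. Rm1021 is a mediocre partner for A17 and can delay primordia in a weak mutant by up to about a week while wild type stays on schedule. Bumps at day 11 fit such a delay, though not every allele will respond this way. I'd check these in order:

1. Ask which strain the donors used. Compare Rm1021 at equal density with the more compatible Sinorhizobium medicae WSM419, and with theirs if different. Timely primordia followed by too few pink nodules would match their description.
2. Plate conditions may be the cause, since ethylene and light on roots can hold back a weak mutant while wild type copes. The growth sheet may not describe their nodulation assay, so ask what they used, including nitrate. Try shaded roots, porous tape and 0.1 µM AVG.
3. You may be scoring different things. If they counted cortical divisions in sections, primordia that start on time but grow slowly would look absent under your dissecting scope. If they scored late, they could have missed a delay.

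The third is quickest to settle. Spot inoculate, then clear or section 10 to 15 roots per genotype at days 3 and 5. Divisions at wild-type frequency mean initiation is normal. Alongside, test both genotypes with both strains, with and without AVG, counting primordia, white nodules and pink nodules through day 21.

If divisions are late throughout, repeat in the donors' exact system, ideally with their seed. Should the delay persist with both strains, report delayed initiation. If it appears only with Rm1021, call it strain-dependent. Build the figure around the proportion of sites at each stage over time, with a panel per strain.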